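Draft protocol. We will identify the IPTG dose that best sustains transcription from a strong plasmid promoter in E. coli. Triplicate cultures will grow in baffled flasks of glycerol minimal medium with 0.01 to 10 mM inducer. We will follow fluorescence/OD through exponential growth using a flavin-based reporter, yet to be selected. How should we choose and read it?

Comments. This draft treats abundance as a rate, although abundance also depends on how long each molecule lasts. Chromatin researchers meet this with the DNA-packaging protein H3.3, whose peaks usually signal rapid replacement but also occur where replacement is slow, possibly because it lingers there.

Here, reporter that disappears early would be scored as waning transcription, and a good dose discarded. Strongly expressed EcFbFP and PpFbFP can give just such a decline in minimal medium, particularly on glycerol, while the promoter stays steady. Degradation contributes, and inadequate flavin supply might too. Please add these steps.

1. Use iLOV, exciting at 450 nm and reading at 495 nm.
2. Run a YFP or GFP benchmark aerobically at each dose, matching promoter, vector, host and medium.
3. Subtract the fluorescence/OD of nonexpressing cells, and compare profiles where ln(OD) rises linearly.
4. Reject a dose for failing to sustain transcription only if the benchmark declines as well.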